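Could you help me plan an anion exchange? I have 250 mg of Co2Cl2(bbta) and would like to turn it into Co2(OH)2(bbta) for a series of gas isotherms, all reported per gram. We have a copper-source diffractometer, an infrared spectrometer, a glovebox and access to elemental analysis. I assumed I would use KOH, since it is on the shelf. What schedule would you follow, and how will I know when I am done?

Allow about a week, and use plenty of 1 M aqueous ammonia as your base. That choice matters most. Although the KOH route is published, it can give you a mixture of the framework and Co(OH)2, and your uptakes would fall roughly in proportion to the impurity's share of the mass. The likely cause is that concentrated hydroxide extracts framework cobalt. Ammonia maintains just a few millimolar hydroxide, and replacing the bath removes the released chloride.

1. Desolvate the starting material and collect a reference powder pattern.
2. Add 1 mL of the ammonia solution per mg, or about 250 mL for your batch. Leave it for 24 hours at room temperature.
3. Filter, then carry out a second and a third identical soak, each in unused solution.
4. Let the solid stand in water at room temperature for three days, with a change every day. Extend this if the water remains alkaline.
5. Recover the powder by filtration and wash it with methanol. It should look yellow-orange.
6. Activate it for 12 hours at 160 °C under vacuum, and work under nitrogen from then on.

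You are done when you can answer two separate questions. First, has the chloride been replaced? Chlorine should be down to traces, and the infrared spectrum should have a lone O–H band at roughly 3650 cm⁻¹. Soak again if much chlorine persists.

Second, is anything else present? Co(OH)2 diffracts near 19°, 32.5° and 38° 2θ on your instrument, although cobalt fluorescence or poor crystallinity can conceal it. Back up the pattern with elemental analysis, for which the formula requires 23.25% C, 1.30% H and 27.11% N, and with a BET area, which should approach 1500 m²/g.

Support for preferring ammonia is limited, and other groups have had varied results, so make these checks on your own batch before starting the isotherms.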